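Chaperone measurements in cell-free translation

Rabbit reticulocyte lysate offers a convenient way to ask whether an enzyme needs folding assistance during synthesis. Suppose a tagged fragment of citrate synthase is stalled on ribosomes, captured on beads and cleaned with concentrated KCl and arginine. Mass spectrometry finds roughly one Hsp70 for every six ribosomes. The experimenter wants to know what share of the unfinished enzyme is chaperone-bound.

One in six is not necessarily a minimum. Washing can detach the 40S and uncover ribosomal segments that attract Hsp70, potentially explaining the whole signal.

Divide each protein's iBAQ abundance by the 60S protein mean and look for 40S depletion. Compare several identically purified chain lengths. Above all, locate Hsp70 by crosslinking mass spectrometry, searching ribosomal proteins too and verifying that the chain forms crosslinks elsewhere. Flat occupancy with exclusively ribosomal contacts suggests background, whereas changing occupancy with chain contacts supports engagement.

This mechanism is inferred from limited human evidence, so rabbit preparations need their own checks.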